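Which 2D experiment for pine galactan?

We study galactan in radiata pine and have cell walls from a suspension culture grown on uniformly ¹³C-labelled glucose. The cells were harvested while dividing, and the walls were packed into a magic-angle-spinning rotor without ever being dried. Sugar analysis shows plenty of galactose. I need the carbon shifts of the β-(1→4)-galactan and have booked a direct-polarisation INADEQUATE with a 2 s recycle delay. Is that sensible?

A hasty answer would treat all pine galactan as rigid and recommend cross polarisation, which could miss much of yours. Restricted motion is a problem in compression wood, where disordered galactan gives broad lines that overlap cellulose and calls for spin diffusion with an opposite-wood subtraction. Your dividing cells have hydrated primary walls, in which galactan is mobile and gives sharp lines. Keep your booking. Start at C1 near 105 ppm and follow the bonded pairs through to C6, finding each pair at a double-quantum frequency equal to the sum of its shifts.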